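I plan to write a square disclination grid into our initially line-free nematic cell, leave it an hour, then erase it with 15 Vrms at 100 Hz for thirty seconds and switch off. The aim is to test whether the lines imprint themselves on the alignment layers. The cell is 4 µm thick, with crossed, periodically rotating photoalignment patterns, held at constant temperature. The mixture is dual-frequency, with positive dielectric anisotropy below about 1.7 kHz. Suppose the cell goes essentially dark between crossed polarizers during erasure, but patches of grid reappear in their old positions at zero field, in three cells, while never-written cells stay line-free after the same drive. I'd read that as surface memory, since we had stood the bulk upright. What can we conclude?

Your reading depends on the drive having removed every trace of the grid from the liquid crystal, so it helps to ask what it actually removes. At 100 Hz you are well below the crossover, and the darkness confirms that most of the director stands up. With a threshold of perhaps 1 to 2 V, the field coherence length is roughly (4 µm/π) times the ratio of threshold to applied voltage, or 0.1 to 0.2 µm. Ordinary director relaxation takes tens of milliseconds or so, making thirty seconds ample for that reorientation.

However, unless the anchoring breaks, a layer of about that thickness at each plate still bends down to meet the pattern. Those layers have little retardation, so the cell can look essentially dark while retaining structure within them, including defect cores far below optical resolution.

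Can a line survive that way? A half-integer disclination cannot be removed by smoothly tilting the director around it. It has to shrink away as a loop, meet another line, leave the cell or be eliminated through a change at the surface. The field may merely squeeze it or push it towards a plate. Removal then depends on sideways travel, which is much slower than reorientation. With a typical orientational diffusivity of 50 µm² per second, thirty seconds corresponds to only tens of micrometres, and pinning could stop it altogether. Surviving segments would expand into view at their old positions when you switch off, quite plausibly in patches.

Your never-written cells show that the drive does not create the grid, but they had no lines to hide. Three cells establish reproducibility, which both explanations predict. Nor do the old positions settle it, since the photoalignment pattern already favours particular sites. Heating to the isotropic phase would also be ambiguous, because it could erase an imprint, and cooling could nucleate a fresh grid.

You could therefore conclude that the cell retains its writing history through this drive, but not that the alignment layers have changed. To test that, compare grids erased immediately after writing with grids left for an hour, across increasing erasure times. Recurrence that grows with ageing and resists longer erasure would support a surface change. Until then, report it as grid recurrence, with incomplete erasure unexcluded.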